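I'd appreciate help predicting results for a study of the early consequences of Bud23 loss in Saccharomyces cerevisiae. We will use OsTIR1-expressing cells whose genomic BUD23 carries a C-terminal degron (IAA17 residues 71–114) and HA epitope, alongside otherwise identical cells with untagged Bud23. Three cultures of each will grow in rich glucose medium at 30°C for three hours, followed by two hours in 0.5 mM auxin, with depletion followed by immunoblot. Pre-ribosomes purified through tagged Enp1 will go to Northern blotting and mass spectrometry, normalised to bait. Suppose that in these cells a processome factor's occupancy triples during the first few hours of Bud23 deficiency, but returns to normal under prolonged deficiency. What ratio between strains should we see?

I'll follow Bud23 first, because the answer depends on when the deficiency begins. OsTIR1 can cause some degradation without added auxin, and a C-terminal tag can impair a protein. If either left these cells seriously short of Bud23 for generations, they would already be in the prolonged state, and I would get a ratio near one. That requires a substantial loss of function, though. Basal turnover usually leaves much of a target in place, and nothing here suggests that Bud23 is unusually vulnerable. Since its loss slows growth markedly, such a defect should also be evident beside the untagged strain before treatment. I think the cells most likely start with enough Bud23.

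Once auxin goes in, I expect depletion within roughly tens of minutes. Yeast make on the order of two thousand ribosomes a minute, and precursors normally turn over in minutes, so the remaining time is ample to replace the Enp1-bound pool with particles made without Bud23. Two hours falls within the stated early window, and the control experiences the same auxin exposure.

Next I follow the factor into the purification. Enp1 sits on both processomes and later pre-40S particles, so normalising to bait gives occupancy averaged across that pool. Some nucleolar material will stay in the pellet, and some factor will wash off, but similar fractional losses cancel between strains. A large increase in free Enp1 could dilute the signal, yet erasing a tripling would take about three times as much bait per recovered particle. Enp1 binds before Bud23 acts and should remain on stalled particles, so that seems unlikely.

I therefore expect a bait-normalised ratio of about 3:1, degron strain over untagged, or a log2 difference near 1.6. The immunoblot should show Bud23 present before auxin and largely gone soon afterwards.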